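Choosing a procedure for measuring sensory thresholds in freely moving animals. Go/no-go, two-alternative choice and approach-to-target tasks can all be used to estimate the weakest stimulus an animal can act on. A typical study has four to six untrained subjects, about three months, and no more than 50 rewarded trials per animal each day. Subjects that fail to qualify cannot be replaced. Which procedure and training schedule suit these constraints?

I would use two-alternative choice, implemented as an approach task. The animal starts at a fixed station, the stimulus comes from the left or right, and it goes there for a reward. Approaching a source is usually learned quickly, which protects irreplaceable subjects, and forced choice is less affected by willingness to respond than go/no-go.

1. In weeks 1 and 2, habituate the animals and teach them to use both feeders and the start station. Holding position there keeps the received stimulus level consistent.
2. In weeks 3 to 5, train with a strong stimulus for 30 to 50 trials daily. Randomize sides, with no more than three repeats, and require 85% correct on three consecutive days. Treat side biases with correction trials, excluded from analysis.
3. In weeks 6 and 7, introduce weaker stimuli and locate each threshold roughly with a three-down, one-up staircase.
4. In weeks 8 to 10, interleave five or six levels around that estimate, collecting 50 to 60 trials per level. Make about a fifth of trials easy to maintain motivation and reveal lapses. Fit each animal's psychometric function and report the 75% point with a confidence interval.
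5. Keep weeks 11 and 12 for slow learners and repeats.

At five sessions weekly, expect about two well-measured thresholds per animal. If you need more conditions, stay with staircases at roughly 100 trials each, accepting lower precision and a threshold near 79% correct. Include some stimulus-free trials to confirm chance performance, since animals readily learn unintended equipment cues.

Go/no-go is better when the stimulus can be detected but not localized, though it needs about 25% catch trials and a measure such as d-prime to handle bias. Approach to several targets suits natural hunters and gives more information per trial, but requires more space and calibration.

Review progress in week 4. For a struggling animal, lengthen the stimulus and bring the targets closer before considering a different task.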